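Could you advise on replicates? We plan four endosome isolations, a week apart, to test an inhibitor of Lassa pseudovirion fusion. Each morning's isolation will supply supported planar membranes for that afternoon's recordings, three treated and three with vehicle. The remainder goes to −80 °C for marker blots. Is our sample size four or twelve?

A freezer in a functional study makes me pause, because cold storage can remove activity from material that looks intact. Yeast membranes, for example, lose proton pump activity when stored frozen. Likewise, frozen endosomes can yield malformed membranes that dock particles without fusing, which is why stocks for later recordings belong at 4 °C, for up to two weeks.

That damage requires freezing before the membrane is made, however, and yours are made and measured on isolation day. Only blot material gets frozen, so go ahead as planned. Your sample size is four. Average the fused-to-docked ratios for each condition within each isolation, and analyse the four treated and vehicle pairs.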